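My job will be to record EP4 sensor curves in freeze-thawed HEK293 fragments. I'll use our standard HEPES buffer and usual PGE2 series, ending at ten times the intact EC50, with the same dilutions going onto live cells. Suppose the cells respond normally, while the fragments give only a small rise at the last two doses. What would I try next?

Degraded PGE2 would be everyone's first guess, but the live cells would rule that out. I'd be left with a dose range tailored to one preparation and applied to another. If handling weakens binding, such a range catches just the foot of the curve, and working material looks nearly dead.

That can happen to prostanoid receptors in broken cells, though the cause is unknown and not every lab finds it. A 30-fold shift would put my top dose at a quarter of maximum, and I might discard good fragments.

So I'd test for an EC50 10 to 30 times higher before adjusting buffers. I'd give one sample my old top dose, then a saturating one. A response ratio near 0.91 would mean no shift, 0.50 tenfold and 0.25 thirtyfold. If it had shifted, I'd rerun both preparations in half-log steps from 0.3 to 1,000 times the intact EC50, checking the raw traces for a plateau.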